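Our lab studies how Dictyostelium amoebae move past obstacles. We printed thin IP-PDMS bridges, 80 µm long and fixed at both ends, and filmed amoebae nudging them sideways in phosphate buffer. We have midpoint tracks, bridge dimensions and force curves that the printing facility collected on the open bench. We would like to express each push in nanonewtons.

Remeasure the bridges' stiffness under buffer. Each track records δ = F/k, so any proportional error in k passes straight into the force. Slender IP-PDMS can become roughly six times more compliant just by being submerged, with little subsequent change from warmth or two days' soaking. Other geometries may have other factors, so yours needs measuring.

Load a bridge laterally at its centre with a calibrated tipless cantilever whose stiffness k_c is within threefold of the bridge's. At tilt θ, its effective stiffness is K = k_c/cos²θ. Against rigid substrate, it absorbs all the piezo travel. Against the bridge, it absorbs only the fraction k/(k + K). The ratio of rigid slope to bridge slope is thus S = 1 + K/k, and

k = k_c/[(S − 1)cos²θ].

Each push is then kδ, provided one amoeba acts at midspan and the curve is linear that far.

Deriving k from dimensions usually assumes an untensioned bridge, which can underestimate wet stiffness three- to eightfold. Use the submerged measurement without substituting that prediction or applying its large-deflection multiplier.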